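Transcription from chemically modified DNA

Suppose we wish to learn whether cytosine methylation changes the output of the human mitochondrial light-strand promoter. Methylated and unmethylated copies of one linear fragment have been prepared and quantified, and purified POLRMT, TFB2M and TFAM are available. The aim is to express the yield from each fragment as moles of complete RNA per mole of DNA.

Most workers would first reach for a labeled dinucleotide primer. On noticing that the transcript opens with three identical bases, they might switch to a trimer spanning +2 to +4, hoping its different final base will hold it in register. Both choices disappoint. The dinucleotide slips, or takes up the +4 nucleotide prematurely and goes no further. The shifted trimer is identical to this stalled product and primes poorly.

The right primer is the homopolymeric +1 to +3 RNA trimer, labeled on its 5′ phosphate. Its advantage is known only qualitatively, so verify it on both fragments. Look for no ladder with the repeated nucleotide alone, efficient one-base extension with the +4 nucleotide alone, and full-length RNA with all four NTPs.

Combine roughly 100 nM DNA with 1 µM each of POLRMT and TFB2M. Use saturating primer, titrate TFAM because excess inhibits, and sample during linear accumulation. On a denaturing gel that retains free primer, multiply the run-off band's share of lane counts by total primer concentration, then divide by DNA concentration.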